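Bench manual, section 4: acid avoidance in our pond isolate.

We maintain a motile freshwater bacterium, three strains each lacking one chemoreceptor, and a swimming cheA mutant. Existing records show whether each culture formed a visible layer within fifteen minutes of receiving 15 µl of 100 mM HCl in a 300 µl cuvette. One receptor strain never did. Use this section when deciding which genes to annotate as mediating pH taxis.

1. Titrate fresh and spent medium to the mixed dose, 100 × 15 / 315 = 4.8 mM. If pH falls throughout, a strain lacking a layer may still navigate normally. Complementation, salt and buffering controls cannot expose this.
2. Base annotations on a microinjection needle releasing 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl. This matters most, because it maintains a gradient at constant bulk pH. Keep flow too weak to displace cells.
3. Capture 30 frames per second, starting five seconds before insertion and continuing 10–30 seconds afterward. The parent should clear in about ten seconds. The cheA strain should not, which rules out pushing.
4. Count swimming tracks near the tip in background-subtracted 0.2-second projections, as a percentage of the preinsertion mean, to correct for density. Compare at least three movies per strain, testing strain-by-time interaction with repeated-measures ANOVA.
5. Repeat with deletion combinations, because a remaining receptor can mask a missing one.
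6. Keep the cuvette records, which may reflect functions during prolonged exposure. Misassignment is documented in only one species, so compare both assays in ours.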